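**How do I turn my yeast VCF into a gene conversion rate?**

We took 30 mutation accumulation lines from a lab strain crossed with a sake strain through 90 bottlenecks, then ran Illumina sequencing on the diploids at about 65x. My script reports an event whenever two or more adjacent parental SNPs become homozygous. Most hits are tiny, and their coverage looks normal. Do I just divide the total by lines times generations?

Fix the numerator first, because your tiny hits may still be heterozygous. Nearby SNPs sit on the same reads and can be miscalled together, even after unique mapping and indel realignment. Across tens of thousands of markers, rare mistakes can distort a count of rare events. Ordinary coverage doesn't rule that out.

Restrict the script to sites heterozygous in your founder and callable throughout, and raise its minimum to ten consecutive SNPs from one parent, before any merging. Label the rest unconfirmed and keep them out of the rate.

The support for ten is narrow, so test it with your caller. Sporulate several lines and sequence a full tetrad from each. A real tract is 4:0, while 2:2 or 3:1 means the diploid kept both alleles. Tabulate the failure fraction by SNP count, and use the lowest threshold from which failures cease for all 30 lines.

Then divide, and show how the rate depends on the threshold. You will lose some real short conversions, which you can verify by Sanger sequencing and report separately.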